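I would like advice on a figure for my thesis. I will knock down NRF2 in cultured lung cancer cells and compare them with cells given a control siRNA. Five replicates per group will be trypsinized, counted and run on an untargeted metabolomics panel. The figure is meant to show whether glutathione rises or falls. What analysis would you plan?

Use the panel as you intended. Normalize the glutathione signal to cell number, divide the knockdown mean by the control mean, and test the difference across replicates.

If your figure were about NADP+ plus NADPH, I would ask for fresh cultures and a rapidly quenched, calibrated assay, because an untargeted workflow can reverse that pool's direction in such cells. Your metabolite is glutathione, however, and its untargeted direction holds up in that same setting. Plot the replicates and report the direction from the panel, with its confidence interval.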